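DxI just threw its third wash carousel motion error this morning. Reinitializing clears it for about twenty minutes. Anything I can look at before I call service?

The likeliest cause is drag from a stray reaction vessel or dried wash buffer. Stop the instrument and follow the operator's guide for safe access, then:

1. Look for dropped, tilted or cracked vessels around the carousel and transfer points, and remove any you can reach.
2. Clean accessible salt crust with a swab dampened in deionized water. Fresh liquid suggests a leak or poor aspiration.
3. Check for bent or badly seated aspirate probes and snagged tubing, especially after recent maintenance.

If you fix something, reinitialize and run QC. If you find nothing or it faults again, call service, since a belt, motor or sensor is then likely. Give them the event log codes and times, reroute urgent work, and rerun any tests interrupted by the errors.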